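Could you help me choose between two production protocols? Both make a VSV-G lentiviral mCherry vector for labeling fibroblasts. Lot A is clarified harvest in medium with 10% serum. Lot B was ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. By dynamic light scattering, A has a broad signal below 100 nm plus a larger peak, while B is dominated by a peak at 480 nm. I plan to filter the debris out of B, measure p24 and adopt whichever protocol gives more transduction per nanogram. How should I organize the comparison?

Hold off on filtering B, because that peak may be your vector. With little serum per virion, VSV-G particles can form 400-500 nm clusters even in neutral, calcium-free buffer. Filtration could discard about half your p24. Both p24 readings and transduction also vary with aggregation, so your ranking might simply reflect the two solutions.

1. Run both lots, their diluents and identically processed mock harvests at one attenuation and measurement position. Overlay the correlation curves as well as the size plots.

2. For each lot, divide the aggregate peak's intensity by the free-virus peak's intensity to obtain R. Use it to track changes, since it does not count particles.

3. Put most of your effort into a serum titration at several dilutions of each lot, below pH 7.4. Count the serum already in A. What matters is serum per virion, so even A may be partly clustered until diluted, say tenfold, with serum held at 10%. Look for R to fall well below 1.

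4. Verify dispersal on spare aliquots with a 0.2 µm filter. Serum scatters near the free-virus peak and can lower R by itself. Dispersed samples should keep their signal and p24 after filtration.

5. Treat some B with anti-VSV-G antibody and magnetic beads. Specific loss of the 480 nm peak argues against unrelated debris.

6. Avoid leaving medium in air. Serum and calcium above about pH 7.4 can produce a single 200 nm peak over hours. If you see one, check whether EDTA prevents it, and test virus-free medium too.

7. Bring both lots to matching serum-to-virus ratio, pH, calcium and standing time. Then repeat p24 and transduction, and rank the protocols.

These sizes come from one laboratory, so let your controls decide. B may prove perfectly usable, as aggregated vector is not necessarily inactive.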